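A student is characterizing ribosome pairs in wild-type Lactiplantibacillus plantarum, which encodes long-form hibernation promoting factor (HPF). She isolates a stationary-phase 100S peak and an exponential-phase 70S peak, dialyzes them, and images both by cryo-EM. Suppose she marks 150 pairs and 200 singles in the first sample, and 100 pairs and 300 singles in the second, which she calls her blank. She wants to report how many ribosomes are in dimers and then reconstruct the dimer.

What would a quick blank subtraction get wrong?

It could erase real dimers. For D dimers and M monomers, the paired share is 2D/(2D+M), giving 60% and 40% in this exercise. Reporting the difference assumes that every pair in the blank is accidental. She should report both values, as properties of the grids only.

How could true dimers turn up in a 70S peak?

Long HPF comes as a two-armed dimer. A ribosome holding one arm sediments as a monomer, and the other arm probably binds an empty ribosome after collection. This explanation is unproven and rests on another species, so she should resediment the dialyzed sample and look for 100S material. A valid blank needs a mutant without HPF or its dimerization domain.

Which particles belong in her reconstruction?

Pairs from either sample qualify if they show a repeatable 30S–30S contact. She should check automated picks against her marks, classify both sets jointly with source labels, pool them if they share classes, and refine with one subunit softly masked.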